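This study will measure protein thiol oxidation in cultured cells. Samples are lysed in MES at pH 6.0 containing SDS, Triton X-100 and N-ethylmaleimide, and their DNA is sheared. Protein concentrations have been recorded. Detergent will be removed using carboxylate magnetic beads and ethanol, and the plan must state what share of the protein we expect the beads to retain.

We will assume roughly 90% capture or better and load the lysates without adjusting their pH. This cleanup, called SP3, tolerates pH 6.0 and 100 mM N-ethylmaleimide. Although protein and beads are both negatively charged, repulsion predicts capture poorly, probably because ethanol drives denatured protein to aggregate on the beads. We will use ten times as much bead as protein by mass and about 63% ethanol. To verify the assumption on our material, we will assay the supernatant against matrix-matched standards, multiply concentration by volume, and divide by input mass to obtain the fraction lost.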